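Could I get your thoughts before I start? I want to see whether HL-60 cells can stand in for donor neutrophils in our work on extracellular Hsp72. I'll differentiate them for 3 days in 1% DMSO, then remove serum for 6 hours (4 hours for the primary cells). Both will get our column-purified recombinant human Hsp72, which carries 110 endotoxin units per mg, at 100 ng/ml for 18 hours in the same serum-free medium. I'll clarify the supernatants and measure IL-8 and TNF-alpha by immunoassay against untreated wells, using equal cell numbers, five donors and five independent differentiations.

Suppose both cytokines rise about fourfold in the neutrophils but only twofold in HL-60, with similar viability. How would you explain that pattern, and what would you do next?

My first thought is the endotoxin that comes with the protein. At 110 EU/mg, 100 ng/ml delivers 0.011 EU/ml, roughly 1 pg/ml of LPS. I would expect a fourfold response to need tens to hundreds of times more, especially without serum to supply LPS-binding protein and soluble CD14. Even if Hsp72 helps present it, that trace is an unlikely explanation.

Next I wonder what the medium and plastic do. DMSO can dampen cytokine production, but washing it out with the serum six hours beforehand should leave very little. Without serum, the wells may adsorb some Hsp72, but both cell types face similar losses. Starvation and contact with plastic can alter basal secretion, which matters more, since doubling the HL-60 baseline would halve the fold change at the same stimulated output. I would check the absolute concentrations for that, though two extra hours of starvation alone seem unlikely to do it.

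Then I consider what the neutrophil isolation brings along. Monocytes make far more TNF-alpha per cell, so even 1% could inflate that readout. They are a less convincing explanation for a matching IL-8 difference in a clean preparation, as neutrophils make IL-8 readily.

I would read your pattern as both populations responding to Hsp72, with HL-60 weaker most likely because three days in 1% DMSO gives only partial maturation, with less developed CD14 and Toll-like receptor signalling. That makes them a reasonable qualitative stand-in, but not a quantitative one. Next I would compare three days of differentiation with five or six, measure CD11b, CD14 and TLR4, and run Hsp72 dose responses alongside highly purified neutrophils. I would also test whether TLR4 blockade affects both alike, including 0.011 EU/ml LPS and protease-digested Hsp72 as controls that I expect to stay near baseline.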